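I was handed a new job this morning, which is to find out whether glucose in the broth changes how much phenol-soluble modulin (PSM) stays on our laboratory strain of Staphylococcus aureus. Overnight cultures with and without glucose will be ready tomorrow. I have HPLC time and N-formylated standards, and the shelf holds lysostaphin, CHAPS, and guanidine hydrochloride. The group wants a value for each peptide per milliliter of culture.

I should wash the peptides off intact cells. My instinct is to digest the pellet so that nothing escapes, but lysostaphin followed by CHAPS gives less PSM than CHAPS alone. Perhaps the spilled proteins and lipids catch the peptides and drag them down during clearing, though that is untested. Either way, I cannot report a lysate as the total or get an internal pool by subtraction.

Tomorrow I will pellet 5 ml per culture and save the medium for its own analysis, since the surface carries only about a tenth to a fifth of recovered PSM. Each pellet gets 300 µl of 6 M guanidine hydrochloride, which recovers well and spares the column. After 10 minutes of vortexing, I will spin at about 20,000g for 5 minutes.

Next I will dry the supernatant, extract with 1 ml of 40% acetonitrile, and spin again. I will dry 800 µl, take it up in 300 µl of water, clarify it, and inject 100 µl.

I need the polymeric reversed-phase column, 0.1% trifluoroacetic acid, a flow of 1 ml/min, and detection at 215 nm. Holding at 50% acetonitrile for about 32 minutes should separate PSMα1 from δ-toxin before the 18-minute climb to 90%. Each peak gets its own standard, and I divide its mass by 5 × 0.8 × 1/3, or 1.33 ml.

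I will make a lysate as the breakage control for SDS-PAGE, where my washes should show fewer bands at equal cell equivalents. Because the evidence for the loss comes from a single strain, any lysate numbers would need my own recovery check. I would split a pellet into intact and lysed portions, spike half of each before spinning, and calculate (spiked − unspiked) / amount added. My report will say "extractable surface PSM".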